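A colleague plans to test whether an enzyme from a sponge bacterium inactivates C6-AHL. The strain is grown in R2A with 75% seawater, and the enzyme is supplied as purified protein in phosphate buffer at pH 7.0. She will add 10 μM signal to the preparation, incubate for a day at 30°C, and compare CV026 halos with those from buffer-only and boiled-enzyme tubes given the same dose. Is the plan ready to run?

Yes. False halo loss is a concern when C6-AHL is incubated in seawater R2A or casamino acids medium, either of which can cancel the CV026 response unaided. Her signal, however, will meet only purified protein in neutral buffer. The growth medium reaches neither the reaction nor the biosensor, so it cannot interfere with either one. Her existing controls suit the question. She should add the signal directly as planned, and read halo loss beside strongly purple controls as evidence of enzyme activity.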